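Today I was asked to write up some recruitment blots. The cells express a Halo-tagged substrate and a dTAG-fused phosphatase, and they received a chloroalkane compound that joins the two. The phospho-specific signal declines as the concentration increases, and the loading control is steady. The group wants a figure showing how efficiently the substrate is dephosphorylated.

I cannot tell yet, because these compounds can deplete a Halo fusion without detectably removing its phosphates. I need total substrate over loading control, and phospho-signal over total substrate, across doses in matched lines carrying active enzyme, inactive enzyme or dTAG alone. Only a shift or ratio drop requiring both compound and activity counts. Fading everywhere means depletion. If that is all I see, I'll keep the phosphatase and try bromoTAG and dTAG with non-covalent BDPIC, at 100 nM for two hours, validating that pairing for this substrate too.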